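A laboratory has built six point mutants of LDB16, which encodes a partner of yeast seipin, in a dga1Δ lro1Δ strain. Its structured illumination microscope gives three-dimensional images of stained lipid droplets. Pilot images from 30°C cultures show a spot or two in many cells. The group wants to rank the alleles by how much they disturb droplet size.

Each spot is a store of neutral lipid packaged at the ER. Without Dga1 and Lro1, that lipid is essentially all steryl ester, and at 30°C there is little of it. Working and broken packaging machinery therefore both yield a few small droplets. Even a null looks nearly normal, leaving little room to rank partial defects, however sharp the optics.

It follows that the culture must change. Growth at 37°C raises steryl ester content and droplet number, and seipin complex mutants then accumulate both tiny and supersized droplets. One day suffices.

1. Preculture the parent, each allele and ldb16Δ overnight, in at least three biological replicates.
2. Inoculate inositol-free synthetic medium with 2% glucose at OD600 0.1. **Shake at 37°C and 200 rpm for 24 hours**, alongside a 30°C set.
3. Verify stationary phase and viability, since heat sensitivity would confound the ranking.
4. Stain with 1 µg/mL BODIPY 493/503 and image whole cells. Make maximum projections, threshold, and apply a watershed.
5. Retain objects of circularity 0.8–1.0, inspecting the rest for clusters. Take each fitted ellipse's major axis as its diameter.
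6. Size about 1,500 droplets per genotype, and count droplets in at least 100 cells, empty ones included.

Opposite extremes cancel in an average, so bin diameters at 0.05 µm and compare Gaussian and log-normal fits using AIC = 2k − 2 ln L, where k counts parameters and L is the maximized likelihood. Lower is better, and the parent should be roughly Gaussian. Rank alleles by how far their histograms shift toward the null's.

Call an allele normal only if the warmed parent gains droplets and the null is clearly aberrant. Heat also alters membrane lipids, so steryl ester may not explain everything. It can destabilize point mutants too, so check their protein levels.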